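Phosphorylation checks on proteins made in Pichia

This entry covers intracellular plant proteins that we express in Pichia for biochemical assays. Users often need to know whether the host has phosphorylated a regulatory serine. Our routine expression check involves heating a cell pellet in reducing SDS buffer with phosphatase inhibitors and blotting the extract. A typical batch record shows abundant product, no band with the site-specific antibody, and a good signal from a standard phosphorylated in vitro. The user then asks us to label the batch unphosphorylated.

Compare the routine extraction with unheated bead lysis before assigning that label. Hot SDS can produce a false negative for a phosphosite even when inhibitors are present and the product blots well. A directly loaded standard checks only detection, and purifying product from the hot extract may carry the fault forward.

1. Harvest two equal pellets from one culture at 4°C and freeze them immediately in liquid nitrogen. A shared culture excludes differences in growth.
2. Extract one by the routine procedure to provide the reference.
3. Suspend the other in about 300 µl of cold 50 mM Tris pH 7.5, 150 mM NaCl, 5 mM EDTA, 1% Triton X-100, 50 mM NaF, and protease inhibitors. Use 8 M urea if denaturation is needed, since native extracts can retain phosphatase activity.
4. Beat with 0.5 mm glass beads for three one-minute rounds, cooling in between to limit warming. Aim for 5 µg of protein per µl.
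5. Add SDS loading buffer and divide this extract. Keep one portion unheated and hold the other at 95°C for five minutes. This isolates heating from the other differences.
6. Run about 50 µg of each preparation on one gel and probe for phosphorylated and total product. Their ratio compares preparations but does not measure occupancy.
7. Treat a band unique to bead lysis as evidence that preparation caused the negative. Omit heating if it removes that band. If both portions retain it, suspect another feature of the routine extraction.
8. If nothing appears, add phosphorylated standard before lysis to test recovery, and only then consider enrichment.
9. Exclude cross-reaction by confirming that any band is phosphatase-sensitive and absent from a site mutant and excess unphosphorylated protein.

Support for this precaution is narrow, and steps 5 and 8 are unvalidated diagnostics. Retain hot SDS wherever it works at least as well.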